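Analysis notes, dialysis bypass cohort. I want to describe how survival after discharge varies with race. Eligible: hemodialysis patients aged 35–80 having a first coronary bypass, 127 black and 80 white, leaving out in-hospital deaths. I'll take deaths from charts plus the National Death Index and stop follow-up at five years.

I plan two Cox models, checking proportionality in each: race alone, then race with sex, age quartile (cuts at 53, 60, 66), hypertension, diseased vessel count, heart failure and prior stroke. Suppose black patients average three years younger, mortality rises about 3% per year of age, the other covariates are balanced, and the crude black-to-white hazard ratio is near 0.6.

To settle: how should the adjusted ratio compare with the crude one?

A Cox model adds covariate effects on the log-hazard scale. Adjustment therefore moves the race coefficient by roughly each covariate's effect multiplied by its imbalance between the groups. Here only age is imbalanced. Three years at 3% per year gives a factor of about 1.09, so black patients would have a crude hazard ratio near 0.92 from being younger alone. Removing that advantage takes 0.60 to roughly 0.66.

Age enters as quartiles, which treats everyone within a band as alike. Could enough of the age difference survive inside the bands to distort the result? For a roughly bell-shaped age distribution, quartiles remove about 85–90% of a modest shift in the mean. That leaves perhaps five months of the three years, worth about 1% in hazard, or less than 0.01 on the ratio. By comparison, if about half of the 207 patients die, the 95% interval will run from roughly 0.44 to 0.96. The leftover confounding would matter only with a much larger age gap or a much steeper age effect, so the quartiles are adequate.

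Sex, hypertension, vessel count, heart failure and prior stroke are balanced and have no confounding to remove. Including strong predictors can nudge a hazard ratio away from 1 even when they are balanced, so the arithmetic is approximate.

The adjusted ratio should be about 0.65, slightly closer to 1 than the crude 0.6. Younger age explains only around a sixth of the association on the log scale. Among patients discharged alive, black patients would still have roughly a one-third lower hazard of death over five years. I'll fit both models as planned and report the ratios side by side with their intervals.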